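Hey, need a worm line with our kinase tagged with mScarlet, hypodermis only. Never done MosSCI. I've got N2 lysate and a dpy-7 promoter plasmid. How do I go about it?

I'd build dpy-7p::kinase cDNA::mScarlet with the tbb-2 3' UTR and insert it at ttTi5605 on chromosome II. Your lysate gives genomic DNA, whose introns can carry enhancers active in other tissues, so make cDNA from N2 RNA or order the coding sequence. Use worm-optimized mScarlet with synthetic introns and a short linker, drop the kinase's stop codon, assemble in pCFJ350 and sequence it.

Get EG6699 from the CGC and grow it at 15 to 20°C on HB101. Inject 30 to 50 young Unc adults with your plasmid and pCFJ601 transposase at 50 ng/µl each, pMA122 at 10 ng/µl for negative selection, and a green co-injection marker so it won't be confused with mScarlet.

Keep them at 25°C until starved, about a week, then heat shock at 34°C for two hours to kill array carriers. Next day, pick normally moving worms without the marker. Homozygose them, check both junctions by PCR, and outcross two independent lines.

Confirm that the signal is hypodermal only, with N2 alongside for gut autofluorescence. Image larvae, because dpy-7 cycles with the molts and fades in adults. For adult work, col-19 is better.

If your lab already does CRISPR, Cas9 insertion at the same site is just as good. For a quick preview, inject the plasmid as an ordinary array at 5 to 10 ng/µl.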